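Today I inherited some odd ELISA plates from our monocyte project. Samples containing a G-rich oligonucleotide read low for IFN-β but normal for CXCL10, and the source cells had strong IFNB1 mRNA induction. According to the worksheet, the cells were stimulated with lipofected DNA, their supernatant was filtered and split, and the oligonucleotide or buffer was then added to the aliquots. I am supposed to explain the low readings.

Had this DNA been transfected into cells, I would measure translation, since CXCL10 can escape a shutdown that silences interferon. But it was added to filtered supernatant, after both proteins had been made. The paired aliquots started with identical interferon, so I'll troubleshoot the assay as usual. I'll mix a known IFN-β standard with increasing oligonucleotide in the same medium and calculate recovery against buffer controls. Then I'll check dilution linearity and try another antibody pair. Poor recovery that improves with different antibodies would support interference with detection.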